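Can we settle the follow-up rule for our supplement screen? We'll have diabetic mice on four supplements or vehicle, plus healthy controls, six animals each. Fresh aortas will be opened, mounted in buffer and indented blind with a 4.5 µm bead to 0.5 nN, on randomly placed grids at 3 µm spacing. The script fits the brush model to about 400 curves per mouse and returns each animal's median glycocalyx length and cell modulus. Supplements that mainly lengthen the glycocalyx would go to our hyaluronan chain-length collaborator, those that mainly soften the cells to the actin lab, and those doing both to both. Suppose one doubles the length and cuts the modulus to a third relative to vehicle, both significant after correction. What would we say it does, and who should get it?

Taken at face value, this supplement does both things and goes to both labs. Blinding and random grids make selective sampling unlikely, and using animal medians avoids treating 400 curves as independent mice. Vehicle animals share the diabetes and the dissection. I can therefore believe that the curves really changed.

Naming the change depends on what a median of 400 locations represents. Diabetes and dissection need not damage the coat evenly. If some sites are covered and others bare, the median falls among whichever kind is commoner, and it can jump as coverage passes one half without any patch growing longer. So the doubling does not by itself demonstrate lengthening.

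Logic gets me that far, but doesn't establish that these aortas are patchy or that the modulus would follow. Both are experimental results, though the evidence is still thin. Covered and bare patches coexist, and the brush model assigns bare ones an artificial short length and an inflated modulus. Having fewer bare sites can thus look like two separate benefits.

I would hold both referrals and report a shift in pooled fits whose cause is unresolved. Fit a two-component mixture to log length and log modulus, then map the labels to check that they form patches, since the algorithm will split anything. Compare animals on covered fraction, covered-site length and modulus within each class, refitting bare sites with the Hertz model near contact. The hyaluronan collaborator gets the supplement if covered sites lengthen, and the actin lab if comparable sites soften. If only the fraction moves, we say it improves glycocalyx coverage.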